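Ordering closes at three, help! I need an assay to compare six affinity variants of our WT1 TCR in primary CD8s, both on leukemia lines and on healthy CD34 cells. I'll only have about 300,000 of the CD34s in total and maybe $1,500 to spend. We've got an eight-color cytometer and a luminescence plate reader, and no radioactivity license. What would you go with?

I'd run a flow killing assay with counting beads. It needs few cells and reads leukemia lines and CD34s the same way.

Order counting beads, CellTrace Violet, a near-infrared viability dye and 96-well U-bottom plates, plus any CD8 and CD34 antibodies, WT1 peptide, SCF, FLT3L and TPO you lack. That should be near budget, though cytokines could push it over. Confirm that the CD34 donor carries the restricting HLA allele.

Rest the CD34s overnight in 50 to 100 ng/mL of each cytokine. Label the targets, plate 3,000 per well, and coculture for 18 hours at 1:1 and 5:1, matching TCR-positive effector numbers. Six variants plus parental and irrelevant TCRs in triplicate take 144,000 CD34s, leaving enough for handling losses, targets alone and peptide-pulsed positive controls. Give the leukemia lines a wider titration, including an HLA-mismatched line.

Add beads just before acquisition and compare live targets per bead with the irrelevant TCR wells, since killed cells disintegrate. Pilot on leukemia cells first, and freeze supernatants for IFNγ. Don't clear a variant on negative IFNγ alone, since normal cells may present enough antigen to trigger degranulation and killing but little cytokine.

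Luciferase killing is quicker if your lines already express it, but transducing the CD34s would waste them. For your finalists, add a methylcellulose colony assay, which catches progenitor damage that counts miss.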